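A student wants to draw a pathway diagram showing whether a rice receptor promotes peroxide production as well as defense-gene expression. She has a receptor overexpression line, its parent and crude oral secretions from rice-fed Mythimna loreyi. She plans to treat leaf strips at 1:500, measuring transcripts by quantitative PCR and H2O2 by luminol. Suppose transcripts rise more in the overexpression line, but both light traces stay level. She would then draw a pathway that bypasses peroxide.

The secretions she is using reduce luminol's light output on their own, even when diluted to 1:500. Her peroxide data thus reflect an effect on the assay as well as anything the leaves do.

Question 1. Would the level traces justify leaving peroxide out of the diagram, given that she includes water controls?

They would not. The strips might produce little H2O2 at that dose, but they might also produce a burst that the dimming conceals. Water controls lack the stimulus and the interfering material together, so they cannot decide between the two. Her transcript measurements remain usable, because crude secretions work for quantitative PCR. It is the claim that those transcripts rise without a burst that has no support.

Question 2. How should she obtain peroxide data for the two genotypes?

She should dialyze the secretions in tubing rated at 3.5 kDa and save the portion held inside. After resting strips of each genotype in sterile water, she should take an initial reading and add that portion at a final dilution of 1:100. Matching strips receive water. She then measures all of them at one, three and five hours. Under these conditions, rice engineered to be highly responsive gives measurable H2O2 and can be told apart from ordinary rice, which yields less.

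To learn whether her new preparation interferes, she adds 2 µM H2O2 to water with and without it at 1:100, leaves out the tissue, and reads both with luminol five minutes later. A lower signal with the preparation shows interference.

Question 3. If the overexpression line now gives a larger rise than its parent, what belongs in the diagram?

That outcome would support a link between the receptor and peroxide production. It would apply to the high-molecular-weight fraction, since small molecules that might act as triggers escape during dialysis. She should name that fraction as the stimulus and draw the arrow from the receptor to H2O2.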